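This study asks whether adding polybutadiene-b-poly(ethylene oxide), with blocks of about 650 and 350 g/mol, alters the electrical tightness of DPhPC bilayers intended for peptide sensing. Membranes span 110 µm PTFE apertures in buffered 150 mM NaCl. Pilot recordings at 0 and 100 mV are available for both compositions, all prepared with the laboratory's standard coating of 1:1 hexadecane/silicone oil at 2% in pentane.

**Primary comparison.** Compositions will be compared on apertures coated with 4% v/v hexadecane in pentane, in chambers never exposed to silicone. The standard coating is acceptable for DPhPC but reportedly makes hybrids leak. Pilot data therefore cannot separate an inherent polymer effect from an oil mismatch and will be excluded from this estimate.

**Design.** Both compositions will also be prepared with the standard coating in separate chambers, giving four groups. This check is needed because existing evidence is qualitative and narrow. Each group will contain several independently prepared membranes. Re-formed membranes share their oil and will not count as independent.

**Outcome.** After five to ten minutes of equilibration, steady pore-free currents will give G = [I(100 mV) − I(0)]/100 mV. Oil plugs will be excluded by capacitance. Leaky bilayers will remain in the analysis, with 0.1 nS serving as a rough benchmark.

**Interpretation.** We will estimate the hybrid-minus-lipid difference under each coating, with its uncertainty. An excess restricted to the silicone coating will indicate incompatibility. An excess under both will prompt examination of the blend itself. Conclusions will apply only to this polymer, ratio and buffer.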